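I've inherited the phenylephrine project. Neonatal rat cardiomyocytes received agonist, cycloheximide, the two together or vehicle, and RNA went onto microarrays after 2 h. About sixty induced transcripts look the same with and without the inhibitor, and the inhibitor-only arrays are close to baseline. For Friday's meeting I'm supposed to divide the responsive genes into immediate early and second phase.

I can't place those sixty from this harvest. A transcript can lose anywhere from a fifth to four fifths of its induction at 1 h and look untouched at 2 h. The likely reason is that cycloheximide stimulates stress kinases while keeping feedback repressors from being translated, so RNA goes on piling up. That can happen even with near-baseline inhibitor arrays. Equal expression is itself worth a second look, since immediate early genes are often superinduced by now.

Friday's table will therefore list them as "resistant at 2 h, class unresolved," and I'll ask for cells for an earlier harvest.

I'll begin with phenylephrine for 0.5, 1, 2 and 4 h to learn when each transcript starts rising. That only tells me when to test, as the two classes overlap in timing.

At onset and afterward, most likely 1 and 2 h, I'll collect vehicle (U), agonist (S), inhibitor (C) and combination (B) dishes. Anything already up at 30 minutes gets tested there too. Cycloheximide goes in at 20 μM, 10 minutes before agonist, and stays on the C dishes equally long.

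The array values are log2, so I must convert them back. Wherever S significantly exceeds U, the fraction lost is 1 − (B − U)/(S − U). A second column will hold 1 − (B − C)/(S − U), allowing for an additive inhibitor effect, with a flag if the assignment differs.

Transcripts that consistently lose less than 20% from their first rise, or overshoot, go under immediate early. Those losing 20–80% early go under probable second phase, even after complete recovery. Those losing over 80%, with C unchanged, are clear second phase.

Last, I'll draw the four trajectories for each gene and look for an early gap that closes. These boundaries are working rules based on grouped transcripts and a different agonist, and a partial loss suggests only that the full response needs new protein.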